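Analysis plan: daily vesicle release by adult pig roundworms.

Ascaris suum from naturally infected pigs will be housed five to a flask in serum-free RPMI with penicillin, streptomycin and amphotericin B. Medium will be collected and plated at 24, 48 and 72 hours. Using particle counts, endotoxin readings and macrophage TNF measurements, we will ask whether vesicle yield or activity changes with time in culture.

Growing mycoplasma could create a false time trend, because it can persist under these drugs and co-purify with vesicles while going undetected by plates and endotoxin assays. Ciprofloxacin will therefore be included in every wash at 10 µg/mL, and in the starting and replacement medium at 5 µg/mL.

Each flask's daily collection will undergo mycoplasma PCR. Only collections passing both PCR and plating will enter the analysis, and all exclusions will be reported. Since ciprofloxacin's influence on vesicles remains uncertain, separate flasks lacking it will be screened identically and compared for motility and vesicle activity.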